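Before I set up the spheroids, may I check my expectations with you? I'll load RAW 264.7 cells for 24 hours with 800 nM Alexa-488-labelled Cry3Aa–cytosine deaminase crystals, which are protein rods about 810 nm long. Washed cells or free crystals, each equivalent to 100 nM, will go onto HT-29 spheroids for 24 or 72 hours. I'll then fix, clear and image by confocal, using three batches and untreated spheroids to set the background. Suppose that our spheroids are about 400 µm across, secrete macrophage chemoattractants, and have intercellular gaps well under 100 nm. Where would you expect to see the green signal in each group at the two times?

The first thing I notice is the size mismatch. The rods are about 810 nm long and the gaps are well under 100 nm, so free crystals have essentially no diffusive route inside. Macrophages can deform and work their way between cells, and your spheroids give them a gradient to follow.

Could a full day of loading stop them moving? The cargo would have to make them sick or fill them enough to prevent squeezing. But these are submicron protein particles in cells roughly 10–15 µm across, and macrophages routinely migrate with engulfed material. A heavy load might slow some of them, but they only need to travel tens of microns per day, and they start right beside the spheroid. I would expect that to affect depth somewhat, without changing which group gets further.

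So at 24 hours, free crystals should give a patchy green rim, perhaps with some uptake into the outermost HT-29 cells. At 72 hours that rim may be brighter, but the interior should remain near background.

With loaded macrophages, I would expect bright, cell-sized clusters of puncta on the surface and within the outer few cell layers at 24 hours. By 72 hours there should be more of them inside and at greater depth, with some possibly approaching the centre, 200 µm in. The signal will probably remain patchy and strongest towards the outside, with individual cells dimming as they divide and share out their cargo.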